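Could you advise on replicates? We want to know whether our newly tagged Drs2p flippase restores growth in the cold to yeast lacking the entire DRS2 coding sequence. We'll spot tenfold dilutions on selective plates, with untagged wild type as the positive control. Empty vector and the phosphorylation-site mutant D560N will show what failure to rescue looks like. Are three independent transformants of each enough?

People often worry that a chromosomal copy will repair the mutant by recombination, but your strain has none.

More interesting is your reliance on a change aimed at one function, since such changes can break others and inflate the target's apparent importance. Deleting a polymerase loop, for instance, can take a DNA-contacting hinge with it and make the whole loop seem necessary. D560N likewise does more than stop catalysis: in overexpressing yeast it leaves both Drs2p and Cdc50p scarce. That is why ATPase assays are better controlled with the dephosphorylation mutant E342Q, which purifies at wild-type levels.

Your question, though, doesn't depend on why D560N fails. Scarce or abundant, it supplies no working pump, and your verdict comes from where the tagged construct falls between the controls. Keep it. Three transformants are reasonable for a qualitative answer. Spot all four strains together from matched densities, incubate one plate in the cold and one at 30 °C, and repeat on another day.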